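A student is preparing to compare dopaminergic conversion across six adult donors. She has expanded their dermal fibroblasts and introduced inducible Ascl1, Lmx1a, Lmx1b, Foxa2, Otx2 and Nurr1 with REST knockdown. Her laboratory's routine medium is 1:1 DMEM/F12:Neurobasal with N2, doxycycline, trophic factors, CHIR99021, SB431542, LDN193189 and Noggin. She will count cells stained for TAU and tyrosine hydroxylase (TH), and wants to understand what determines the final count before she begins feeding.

A counted cell must both become a neuron and express TH. If N cells are plated, y is the number of TAU-positive neurons per plated cell, and f is the TH-positive fraction of those neurons, then:

TH neurons = N × y × f.

The medium should therefore maximize y × f, and its effect on each term depends on the starting cell.

In human glial progenitors, y changes little with the medium, while NDiff227 with CHIR99021, SMAD inhibitors and valproate depresses f. For those cells, moving to cocktail-free B27/Neurobasal with doxycycline and growth factors raises the product roughly tenfold.

Her cells, however, are adult fibroblasts. Withdrawing the cocktail would sharply reduce y, and withdrawing just CHIR99021 would lower the product too. The reason for simplifying the medium is absent, and her N2 mixture without valproate is already the appropriate one.

She should feed as usual and report y, f and TH cells per well for each donor. Dopamine release needs a separate assay, because TH-positive cells made from fibroblasts may release none that she can detect.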